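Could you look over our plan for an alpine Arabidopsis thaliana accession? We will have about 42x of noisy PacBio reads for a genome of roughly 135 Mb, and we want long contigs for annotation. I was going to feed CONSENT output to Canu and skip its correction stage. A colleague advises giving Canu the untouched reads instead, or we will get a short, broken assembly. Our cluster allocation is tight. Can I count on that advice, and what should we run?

Yes. On Arabidopsis reads like yours, letting Canu correct the raw data itself restores full assembly length and avoids the loss of contiguity. With your original plan, expect to lose about a third of the assembly and to see NGA50 fall more than tenfold. The reason is unknown, but the remedy works, so spend none of your allocation reproducing the failure.

1. Run Canu with all its stages enabled. In version 2, use `canu -p alpine -d alpine_raw genomeSize=135m -pacbio raw.fastq.gz`. Don't swap in a different external corrector. Harm hasn't been established for the others, but raw input remains the default.

2. Make a miniasm assembly from the raw reads, using overlaps from `minimap2 -x ava-pb`. Map the reads back to the contigs and polish with Racon, since miniasm leaves read errors in place.

3. Make a second miniasm assembly from CONSENT reads. This is a serious candidate, because on real Arabidopsis data it can exceed the NGA50 of Canu on raw reads. You still need step 2 for comparison. Many correctors, Canu's included, reduce miniasm's N50 in this species, sometimes more than tenfold, and whether CONSENT also does harm is an open question.

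4. For all three, compare total length and length in contigs over 50 kb with 135 Mb. If either is far too low in the CONSENT branch, fall back on the raw-read runs before trying any tuning.

5. Run QUAST against the Col-0 reference for NGA50 and for mismatch and indel rates. Do this even when the lengths look right, because a full-sized assembly can still be ten times less contiguous. Your accession's true differences from Col-0 will count against all three, so use the figures to rank them.

Send the most contiguous assembly for annotation if its base accuracy matches the others. If its accuracy lags, polish it further and rescore it before choosing.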